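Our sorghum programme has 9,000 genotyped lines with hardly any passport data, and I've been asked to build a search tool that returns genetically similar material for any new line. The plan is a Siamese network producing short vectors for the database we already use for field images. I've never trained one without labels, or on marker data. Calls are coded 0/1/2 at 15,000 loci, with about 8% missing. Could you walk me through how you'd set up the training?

I'd train it to recognise two corrupted copies of the same line, with the rest of the batch as negatives. First build a search on 30 to 50 PCs, as your benchmark and fallback.

Drop loci with over 20% missing calls or minor allele frequency below 1%, and one-hot encode with missing as a fourth state. Collapse near duplicates for training, then hold out 10% of lines.

Make allele flipping the main corruption, since masking alone tends to generalise poorly, probably because it leaves exact fingerprints. A flip changes 0 or 2 to 1, and 1 to 0 or 2 with equal chance. Draw each copy's flip rate uniformly from zero to a maximum, then mask a random 10 to 50% of calls. Compare maxima of 10, 50 and 99%, as heavy flipping suits broad grouping but is less certain for ranking close relatives. Copies needn't look realistic, though you can also try drawing replacements from each locus's genotype frequencies so inbreds still look inbred.

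Start with dense layers of 512 and 256 units, a 64-dimensional embedding and a small projection head that you discard afterwards. Use InfoNCE loss at temperature 0.2, batches of 512 and Adam at 0.001 for 100 to 300 epochs. Index unit-length vectors from uncorrupted genotypes by cosine similarity.

You can tune without labels by counting how many of each held-out line's ten closest identity-by-state neighbours are retrieved. Check that hits don't track missingness or genotyping batch.

In production, fix the marker order and allele coding, retrieve 100 candidates and rerank them by exact identity by state. Show that score, because even a line with no close relatives will return hits.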